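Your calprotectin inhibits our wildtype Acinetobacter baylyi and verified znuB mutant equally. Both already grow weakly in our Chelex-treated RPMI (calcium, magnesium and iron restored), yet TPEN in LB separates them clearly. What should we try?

I would first add 25 µM MnCl₂ to the RPMI, with no added zinc. You restored no manganese, and calprotectin binds it as well as zinc. ZnuB cannot relieve manganese starvation, so both strains can suffer equally, hiding the defect that TPEN reveals. This does not hold in every system, so compare with and without manganese and check that both strains tolerate it.

Other causes may contribute:

- The medium may suit A. baylyi poorly. Add 10 to 20 mM succinate, which it uses more readily than glucose, and aerate well at 30 °C. Check the pH too, since Chelex and bicarbonate in air both raise it. About 25 mM HEPES at pH 7.2 helps.
- Residual zinc may be too low even for wildtype. If growth still fails with manganese, try 0, 0.1, 1 and 10 µM zinc and keep the lowest level that supports both strains, since excess zinc rescues the mutant.
- Calprotectin may be withholding iron, or the dose may overwhelm both strains. Use a wider dilution series and add iron back separately.

Start with one plate without calprotectin, crossing manganese with succinate in pH-corrected medium. Then titrate calprotectin from about 25 to 400 µg/mL with 1 to 2 mM calcium, washed inocula and matched protein buffer. Keep manganese at 25 µM final in the main series, since the top dose can bind about 17 µM. Run controls with neither metal, 25 µM zinc alone and both, normalizing each to the same strain and medium without calprotectin. The mutant should fall behind with manganese alone and recover with zinc. Record full curves, since the difference may appear only as a delay.

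If RPMI stays poor, use about 40% LB with 60% calcium-containing calprotectin buffer, again with manganese, keeping TPEN as your positive control.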